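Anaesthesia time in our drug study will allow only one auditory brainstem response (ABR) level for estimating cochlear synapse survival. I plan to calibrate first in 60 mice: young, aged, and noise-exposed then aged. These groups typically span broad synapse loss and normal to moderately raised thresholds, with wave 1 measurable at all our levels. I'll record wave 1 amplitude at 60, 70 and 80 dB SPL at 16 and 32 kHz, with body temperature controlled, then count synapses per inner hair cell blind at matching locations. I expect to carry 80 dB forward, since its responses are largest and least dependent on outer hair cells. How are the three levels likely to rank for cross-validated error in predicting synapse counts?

Prediction error depends on how closely amplitude tracks local synapse count relative to its other sources of variation. Absolute size helps only insofar as recording noise is limiting. Wave 1 is measurable at all three levels, so there is no floor at 60 dB, although it will be somewhat noisier. Variation from head size and electrode placement scales with the response and is not reduced at 80 dB.

Higher levels can recruit the high-threshold fibres that are especially vulnerable to synapse loss, which appears to favour 80 dB. However, those fibres contribute relatively little to the synchronous onset response. Louder tones also excite a wider stretch of cochlea, so the amplitude increasingly reflects synapses outside the counted location.

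The remaining argument for 80 dB is its lower dependence on outer hair cells. That improves prediction if hair cell damage varies independently of synapse loss. In these groups, however, age and noise drive both, so mice with fewer synapses will tend to have higher thresholds. At lower levels, the two injuries reduce amplitude together and separate damaged from healthy ears more strongly. Cross-validation rewards that association whatever its cause. The level that is most specific to synapses therefore need not predict their number best.

This advantage may not transfer to the drug study, because a treatment that protects synapses and hair cells unequally would change the association. A narrow calibration win for a lower level would thus be insufficient reason to adopt it, and the level carried forward should be the one that best predicts counts among mice with similar thresholds.

For the pooled calibration as described, the expected ranking is 60 and 70 dB close together with the lowest error, and 80 dB slightly worst, with gaps that 60 mice may not clearly resolve.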